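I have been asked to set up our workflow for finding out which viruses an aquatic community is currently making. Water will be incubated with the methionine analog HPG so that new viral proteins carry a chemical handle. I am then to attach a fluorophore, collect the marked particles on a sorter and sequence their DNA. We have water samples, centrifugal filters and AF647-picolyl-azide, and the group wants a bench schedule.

A rushed run could report hardly any new viruses when they were simply too dim to see. If I borrow the 30-minute click reaction used for cells, particles this small may never clear the cytometer's noise. My instinct is that more time means more background and ruined DNA, but a long reaction with very little dye and no oxygen can improve both brightness and background while leaving amplifiable DNA. Argon keeps the copper in its catalytic Cu(I) state, and scarce dye probably sticks less where it should not. I will build the day around that reaction.

1. I will incubate water with 10 µM HPG, and matching water without it, starting with five days.
2. I will concentrate both on 100 kDa filters and rinse three times with 0.02 µm-filtered PBS.
3. I will bubble all buffers and reagents with argon and add fresh cocktail. Each reaction, about 250 µL, will contain 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM aminoguanidine, 25 mM sodium ascorbate and only 0.1 µM dye.
4. I will cap the tubes with minimal headspace and give them six dark hours at room temperature.
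5. I will remove the reagents on 100 kDa filters, add SYBR Gold, refrigerate at 4 °C and sort within 12 hours.
6. I will gate AF647 against side scatter, taking the threshold from the control clicked equally long. That also exposes overlapping chlorophyll fluorescence.
7. I will open the particles by liquid nitrogen freezing and alkaline treatment, then run multiple displacement amplification for sequencing.

Six hours is only a working default, so my first batch will include 30-minute portions of sample and control. I will compare separation at fixed settings, look for both stains under the microscope, and compare viral contigs at matched particle numbers and depth. If the short reaction resolves the population well, I can use it. Intact genomes would need their own test.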